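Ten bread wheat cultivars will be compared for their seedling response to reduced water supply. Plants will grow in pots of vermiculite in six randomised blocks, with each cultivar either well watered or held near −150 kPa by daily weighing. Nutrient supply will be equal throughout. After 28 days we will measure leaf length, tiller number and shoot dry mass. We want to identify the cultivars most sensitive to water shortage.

Stunting can mislead when the medium hardens as it dries. Even loose loamy sand can reach about 1 MPa resistance at −200 kPa, above the 0.75 MPa that stunts well-watered wheat. These plants will grow in vermiculite, which barely hardens, so we will read growth reductions as responses to water shortage and need no separate impedance experiment.

Leaf length will be the primary outcome. We will model its logarithm with block, cultivar, watering treatment and the cultivar-by-treatment interaction. The interaction tests whether cultivars differ in proportional loss, so naturally small cultivars will not be mistaken for sensitive ones. Shoot mass will be analysed in the same way, and tiller number with a count model.

Because larger plants dry their pots sooner, we will use the daily weights to confirm that cultivars spent comparable periods at the target.

Cultivars will be ranked by dry-to-watered ratio, with 95% confidence intervals. Those with clearly lower ratios will be reported as the most sensitive to moderate water shortage at the seedling stage.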